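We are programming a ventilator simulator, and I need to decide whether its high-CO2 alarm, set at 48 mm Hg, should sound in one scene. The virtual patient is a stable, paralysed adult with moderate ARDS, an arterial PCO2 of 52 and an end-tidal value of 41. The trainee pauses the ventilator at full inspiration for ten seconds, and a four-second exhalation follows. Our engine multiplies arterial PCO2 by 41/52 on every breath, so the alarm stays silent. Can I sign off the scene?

The alarm should usually sound, provided that a single breath can trigger it. Your multiplier treats the gap as fixed dead-space dilution. A 10-second inspiratory hold with a 4-second expiration removes the average gap and slightly overshoots, even in moderate ARDS. The likely reasons are that gas mixes and approaches venous PCO2, collapsed units reopen and slow units empty.

1. Keep the multiplier for the ordinary breaths before the pause.
2. For the first exhalation afterwards, use pre-hold arterial PCO2 plus 1.5 mm Hg. That gives 53.5, well above your threshold.
3. To represent different patients, add random error with a standard deviation of about 3 mm Hg. Most readings will lie between 47 and 60.
4. Apply this rule only when the patient stays passive and both timings are met. Long expiration alone appears to close just part of the gap.

The rule rests on limited evidence, so do not extend it to severe ARDS or shock. If possible, check it against bedside recordings paired with pre-hold blood gases.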